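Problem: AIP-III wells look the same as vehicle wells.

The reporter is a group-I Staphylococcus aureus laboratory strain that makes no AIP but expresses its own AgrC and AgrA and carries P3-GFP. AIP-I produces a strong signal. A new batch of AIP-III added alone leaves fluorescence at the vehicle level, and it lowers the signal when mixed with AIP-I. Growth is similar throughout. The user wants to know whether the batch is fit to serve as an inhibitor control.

This is the expected behaviour of a competitive inhibitor, and nothing needs fixing. With no AIP present, AIP-III has no activation to block, so those wells match vehicle. Its effect appears when it has AIP-I to compete with.

A different expectation applies when AgrC-I and AgrA have been moved into Bacillus subtilis. There, AIP-III alone can give much of the cognate response, and basal AgrA activity can narrow the window, so results need confirming in the native species. This reporter is already S. aureus, with the receptor in its own membrane, and it can be read directly.

Qualify the batch in the usual way. Subtract the blanks and divide fluorescence by OD600 to obtain F. Calculate percent inhibition as 100 × (F_AIP-I − F_mixture)/(F_AIP-I − F_vehicle). Titrate AIP-III against a fixed dose of AIP-I, keeping the solvent concentration constant, and fit an IC50. If that value agrees with the previous batch within normal assay variation, put the new batch into use. The similar growth already argues against toxicity as the reason for the lower signal.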